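A gut microbiologist would naturally assume that extra acid in a culture fed digested food was made by the bacteria. Yet some acid can arrive with the food, surviving dialysis for unknown reasons. A water control contains none of it, so subtracting that control still overstates production.

A chemist grafting polymer onto cellulose may similarly take the product's infrared polymer signal as graft. However, separate crosslinked particles get caught in the precipitated cellulose and add to that signal. In each case an uninvited contributor is counted as the target.

Exercise

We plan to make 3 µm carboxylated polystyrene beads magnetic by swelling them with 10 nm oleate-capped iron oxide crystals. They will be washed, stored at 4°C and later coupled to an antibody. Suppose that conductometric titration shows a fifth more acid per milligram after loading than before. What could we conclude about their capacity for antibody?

Solution

A new material enters between two readings of an unselective measurement. Whatever it contributes is credited to the original material, and the earlier reading cannot correct for it. Oleate could be counted like the food's acid, and obstructed carboxyls, like trapped particles, could register without being what we want. We may conclude only that titratable acid rose. Capacity might have fallen.

There is a specific reason for suspicion. Oleate-capped quantum dots accumulate on the surface of such beads, probably blocking carboxyls, and can leave about a third of the coupling capacity despite a higher titration. Whether iron oxide does so needs testing. Subtracting a starting value, as the microbiologist can, won't work, because existing sites may also be lost.

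Measure coupling on loaded and unloaded beads in replicate. Activate 5 mg with EDC/sulfo-NHS, react overnight at pH 8 with excess pyridyl disulfide amine, and wash. Cleave with 4 mM TCEP for 45 minutes, remove the beads, and read the released thiopyridone at 343 nm. If sites are blocked, the loaded beads should release less. Take their value as an upper limit for antibody.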